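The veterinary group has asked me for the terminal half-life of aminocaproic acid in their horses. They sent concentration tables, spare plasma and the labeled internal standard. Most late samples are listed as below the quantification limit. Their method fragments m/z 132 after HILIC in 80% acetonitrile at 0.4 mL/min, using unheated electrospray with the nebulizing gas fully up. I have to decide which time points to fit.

Fitting only the early points could mistake distribution for elimination, so I need those late samples. With this source, such high flows may have driven the signal into the acetonitrile adduct at m/z 173.

I will scan on-column for 132 and 173 at several gas and LC flows. If strong drying leaves 173 dominant, I will fix the settings and measure its skeletal fragments relative to the labeled standard's adduct. That might reach severalfold lower, but the evidence comes from another amine, so I will verify low-level accuracy and precision in plasma before reassaying and fitting.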